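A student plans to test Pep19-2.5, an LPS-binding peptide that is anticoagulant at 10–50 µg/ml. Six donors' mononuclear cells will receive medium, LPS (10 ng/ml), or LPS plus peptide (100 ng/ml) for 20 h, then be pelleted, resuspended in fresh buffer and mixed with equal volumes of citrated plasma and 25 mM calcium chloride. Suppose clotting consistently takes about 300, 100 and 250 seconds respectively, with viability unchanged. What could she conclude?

If I imagine her conclusion turning out wrong despite tidy controls, the step I'd suspect is the transfer into plasma. Peptide bound to the cells could come along and slow clotting directly, and none of her three groups would reveal that.

So how much could come along? She adds 100 ng/ml, already 100 to 500 times below the anticoagulant range, then discards the medium and dilutes the resuspended cells threefold in the assay. Even if every molecule stuck to the cells and she concentrated them tenfold, I get roughly 0.3 µg/ml, about thirty times too little. Binding could enrich it at membranes, but it would need an implausibly large gain in potency to turn 100 seconds into 250.

Could the peptide instead make the cells generally less procoagulant? Unchanged viability argues against toxicity, and a large nonspecific effect at this dose seems unlikely. Neutralising LPS is much easier to believe, since the peptide is in tenfold excess by mass. Adding peptide to LPS-treated cells just before pelleting would test for direct interference if she wanted confirmation.

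I think she can conclude that Pep19-2.5 strongly reduces the procoagulant activity that LPS induces in mononuclear cells, at a concentration well below its direct anticoagulant range. The likeliest explanation is that LPS neutralisation limits monocyte tissue factor induction, though naming tissue factor would need a blocking antibody or direct measurement. She shouldn't call it 75% inhibition, because clotting time is not linear in procoagulant activity.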